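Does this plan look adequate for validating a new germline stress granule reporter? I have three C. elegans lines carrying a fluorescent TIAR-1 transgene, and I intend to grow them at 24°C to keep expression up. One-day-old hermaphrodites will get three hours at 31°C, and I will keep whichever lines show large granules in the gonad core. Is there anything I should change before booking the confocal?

Change the growth temperature to 20°C, starting at hatching. Growing germline transgenics warm helps against silencing, but at 24°C fewer than one animal in ten will make large core granules after your shock, against about nine in ten at 20°C. You could discard three good reporters.

Put the adults on sealed, seeded plates in a 31°C water bath for the three hours, and leave unstressed siblings at 20°C. Image straight away, as the granules dissolve within about four hours back at 20°C. Class each core as having large, small or no granules. Note oocytes separately, since they can form granules even when the core does not.

Include a TIAR-1::GFP knock-in or CGH-1 staining as a positive control, and check that your transgenes remain visible at 20°C. I wouldn't count on growing them warm and cooling them the night before, which may not restore the response.

Judge each line on animals hatched and raised at 20°C, and use the knock-in for this assay if all three go dark.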